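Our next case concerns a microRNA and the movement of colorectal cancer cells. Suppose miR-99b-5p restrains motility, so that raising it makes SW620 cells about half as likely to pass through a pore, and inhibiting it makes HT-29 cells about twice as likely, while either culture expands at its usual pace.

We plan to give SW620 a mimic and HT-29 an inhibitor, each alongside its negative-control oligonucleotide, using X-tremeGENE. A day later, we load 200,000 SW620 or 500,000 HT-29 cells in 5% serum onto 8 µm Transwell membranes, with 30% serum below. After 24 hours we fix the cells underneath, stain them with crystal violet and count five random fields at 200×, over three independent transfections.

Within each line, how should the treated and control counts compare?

We should count about half as many SW620 cells with the mimic as with its control, and about twice as many HT-29 cells with the inhibitor as with its control.

The number of cells beneath a membrane depends on how many are available above it and how likely each is to cross. Within each line we load equal numbers, use the same serum gradient and allow the same 24 hours. The negative-control oligonucleotides expose the comparison cells to the same transfection reagent and handling. Both lines migrate rather poorly, so only a minority should cross, and we do not expect the supply of cells above the membrane to limit a doubling.

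We might wonder whether the counts could instead reflect cell division or death, since a microRNA can affect both and our cells spend a day in serum on the membrane. To produce a twofold difference that way, treated and control populations would have to diverge by a whole doubling during the assay. Here, however, each culture expands at its usual pace, so net growth multiplies treated and control counts by about the same factor and cancels from the ratio. The difference we see reflects passage through the pores.

Loading 200,000 SW620 cells but 500,000 HT-29 cells affects the absolute counts, which is why we compare each line only with its own control. We average the five fields for each membrane and treat the three independent transfections as our replicates, expecting some scatter around the predicted ratios.

Thus, if each control averaged 100 cells per field, we would expect roughly 50 for SW620 with the mimic and roughly 200 for HT-29 with the inhibitor. The two changes run in opposite directions, and both follow from miR-99b-5p restraining motility.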